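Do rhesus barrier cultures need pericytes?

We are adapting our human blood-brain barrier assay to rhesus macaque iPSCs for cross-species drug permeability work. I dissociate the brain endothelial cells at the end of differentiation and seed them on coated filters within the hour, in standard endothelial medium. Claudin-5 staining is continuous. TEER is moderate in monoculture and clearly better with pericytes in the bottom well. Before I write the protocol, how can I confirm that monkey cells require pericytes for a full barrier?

Put 10 µM Y-27632 in the seeding medium for the first 24 hours, even though your cells never see a freezer. This ROCK inhibitor helps dissociated cells settle and spread into an unbroken layer. Human iPSC-derived brain endothelium can end up about half as tight without it, and pericytes close the gap. Your apparent species requirement could therefore come from handling. Continuous claudin-5 doesn't exclude that, since junctions can look alike either way.

I can't promise that rhesus cells behave similarly, and even the human evidence is slim. To find out, divide one suspension into treated and untreated portions. The following day, feed both sides of every filter with endothelial medium lacking the drug, then transfer half of each set over pericytes. Try one pericyte per five endothelial cells. Track (sample ohms − blank ohms) × membrane area daily for seven days, with two filters per group and three or more differentiations.

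If treated monocultures hold steady at the coculture level, your protocol can reach that tightness without pericytes. If pericytes push treated cells higher still, you have a reason to include them.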